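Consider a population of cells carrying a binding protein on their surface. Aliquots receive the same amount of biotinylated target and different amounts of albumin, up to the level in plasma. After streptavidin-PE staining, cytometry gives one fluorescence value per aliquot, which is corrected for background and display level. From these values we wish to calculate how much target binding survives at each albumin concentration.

Write the signal as S = kθE, where k is a constant, θ is occupancy allowing for competition, and E is the enhancement that concentrated albumin can produce. Dividing by the albumin-free signal gives R = (θ/θ₀)E, so R alone can overstate surviving binding.

A non-binder has θ = 0 and reveals nothing about E. An unrelated binder of the same target without albumin affinity has θ = θ₀, giving R = E. Therefore, run that reference at every albumin concentration and estimate θ/θ₀ as R(candidate)/R(reference).

Equal enhancement is an untested assumption, so check it with a second reference.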